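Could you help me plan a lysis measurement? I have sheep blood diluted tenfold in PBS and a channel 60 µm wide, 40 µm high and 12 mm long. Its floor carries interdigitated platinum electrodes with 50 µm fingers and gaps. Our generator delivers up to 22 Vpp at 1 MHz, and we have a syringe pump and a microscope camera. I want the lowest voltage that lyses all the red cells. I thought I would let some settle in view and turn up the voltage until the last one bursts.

Keep the pump running throughout each measurement. In PBS at 1 MHz, red cells experience negative dielectrophoresis, which repels them from the intense field at the finger edges. Settled cells gather along the finger centres and can survive there at settings that would clear a moving stream. Your plan could give an inflated value, no value, or the point at which heat kills them. Flow forces repeated edge crossings, so measure a threshold for each speed.

1. Divide flow rate by width times height to get mean speed. For you, 13 µL/hr gives about 1.5 mm/s, and the 12 mm journey takes about 8 seconds.
2. Pump unpowered for at least 10 seconds, until flow is steady, and make sure intact cells emerge.
3. Apply 22 Vpp and record both ends, ideally at wider sections where cells slow down.
4. Allow several transit times for the stragglers near the walls.
5. Call lysis complete if cells still enter but no moving cells or streaks leave. Disregard any already stuck to the walls, and inspect the array to exclude trapping.
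6. Cut the power, watch for cells to return, and let the chip cool.
7. Repeat about 1 V lower each time until survivors come through. The last setting that cleared is your minimum.
8. Do the same at other speeds, expecting faster ones to need more voltage. Quote speed and geometry with every value.

Measure outlet temperature as you go. Red cells deform around 50 °C and burst around 55 °C, which a chip like this can reach within a minute. Keep exposures short and throw out runs that approach 50 °C.

At slow flow, the upper teens of volts peak to peak is a reasonable guess, but the evidence for other geometries is thin. Video can also miss rare survivors, so count cells in the collected effluent before settling on a number.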